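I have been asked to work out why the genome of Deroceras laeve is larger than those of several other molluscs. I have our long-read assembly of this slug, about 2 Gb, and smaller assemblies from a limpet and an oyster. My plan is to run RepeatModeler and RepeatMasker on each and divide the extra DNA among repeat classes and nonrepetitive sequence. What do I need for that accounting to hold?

The category to watch is "nonrepetitive", since it inherits everything I fail to detect. In this slug's long-read assembly, those two programs report almost no satellites and miss most tandem sequence. A separate Tandem Repeats Finder (TRF) search adds over a quarter of the assembly. I would be assigning upwards of 500 Mb to the wrong explanation.

Why is it missed? Possibly library discovery favours interspersed elements while the built-in tandem search favours short units, leaving longer units to neither. Some of the gain could also come from permissive or overlapping TRF calls. I don't have to settle that, because both possibilities call for a dedicated search with transparent counting.

I'll replace interspersed repeats with Ns in a copy, run TRF on it, and note the settings, including maximum period. Then I'll merge overlapping hits, take their union with all RepeatMasker intervals, and divide its length by assembly length.

The slug's shortfall may not carry over to the limpet or oyster, so each gets its own search. My size comparison will show TRF's added bases as a separate category for all three.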